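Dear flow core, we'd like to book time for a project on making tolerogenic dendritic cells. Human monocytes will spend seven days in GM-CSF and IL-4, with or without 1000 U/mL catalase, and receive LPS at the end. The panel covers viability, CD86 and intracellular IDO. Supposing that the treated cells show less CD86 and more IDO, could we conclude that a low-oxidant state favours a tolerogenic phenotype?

That conclusion would infer the state of the cell interior from a long-running change to its environment. When something cells release is cleared away day after day, they may reset how much they generate, and the two compartments can part company. Your catalase stays in the medium, and nothing in the panel reports oxidants. You could credit a low-oxidant state that never existed, and then try to improve the protocol with antioxidants that undo it.

In fact, catalase throughout this differentiation can increase the intracellular oxidant signal by roughly 60% while reducing H₂O₂ outside. The evidence is limited, and the cells probably, though not certainly, raise their own production.

Please bring live aliquots for CellROX, with unstained cells from each arm, and assay the matching supernatants with Amplex UltraRed and peroxidase. Add MitoQ and vehicle conditions to both arms, titrating from 20 nM for reduced fluorescence with preserved viability. If MitoQ reproduces or strengthens the catalase phenotype, your reading gains support. If it raises CD86 and lowers IDO, as we expect, report that increased intracellular oxidants are implicated.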